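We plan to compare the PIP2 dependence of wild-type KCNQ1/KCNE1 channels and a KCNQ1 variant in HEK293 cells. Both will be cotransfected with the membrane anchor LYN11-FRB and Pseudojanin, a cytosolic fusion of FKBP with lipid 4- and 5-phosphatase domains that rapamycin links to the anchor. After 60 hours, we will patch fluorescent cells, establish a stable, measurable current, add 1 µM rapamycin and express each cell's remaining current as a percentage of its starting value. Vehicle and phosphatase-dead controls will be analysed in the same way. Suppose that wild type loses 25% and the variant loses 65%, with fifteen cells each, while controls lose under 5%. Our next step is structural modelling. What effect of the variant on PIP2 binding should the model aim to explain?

The tempting reading is that the variant binds PIP2 more weakly and therefore closes more readily as the lipid falls. That requires both channels to meet rapamycin from a comparable, largely undepleted state.

Rundown or a direct action of rapamycin could produce unequal losses, but either should appear in the phosphatase-dead cells, which lose under 5%. A simple difference in channel number should cancel on normalisation, provided the measured current really comes from those channels.

The starting value is harder to defend. Pseudojanin is catalytically active throughout the 60 hours, and rapamycin only concentrates it at the membrane. Encounters from the cytosol could lower PIP2 well before patching, although findings on this vary between laboratories. A channel sensitive to that depletion would already be mostly silent, leaving a small, stable current with a large share of leak and the endogenous conductances known to occur in HEK293 cells. A channel that binds PIP2 more tightly would stay active and have more left to lose.

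For illustration, wild type might start with 30 units of channel current and 70 of background, while a tighter-binding variant retains 280 with the same background. If recruitment removes about four fifths of each channel's current, the totals fall by roughly 25% and 65%. Opposite changes in affinity can therefore give the same result.

Nothing in the planned analysis separates them. Vehicle cells would be equally depleted but stable, phosphatase-dead cells would be undepleted and stable, and normalisation sets both to 100%. Requiring a measurable current could also select wild-type cells with little enzyme, further shrinking their response. Prior depletion is a substantial risk, although these percentages cannot show that it occurred.

The deciding comparison is available in the raw recordings: the density of slowly activating KCNQ1/KCNE1 current before rapamycin, with active versus dead Pseudojanin, for each channel, including cells rejected for small currents. Preserved baselines in both would support weaker apparent affinity in the variant. A collapsed wild-type baseline with a preserved variant would suggest stronger binding or coupling.

The model should be given no direction of effect until that comparison is made.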